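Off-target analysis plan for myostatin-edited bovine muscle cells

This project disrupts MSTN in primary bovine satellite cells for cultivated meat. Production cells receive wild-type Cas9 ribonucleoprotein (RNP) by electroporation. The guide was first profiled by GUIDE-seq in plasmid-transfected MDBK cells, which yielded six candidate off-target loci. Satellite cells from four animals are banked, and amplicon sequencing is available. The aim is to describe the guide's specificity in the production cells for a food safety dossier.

Deep-sequence both the six GUIDE-seq loci and all computationally predicted loci in satellite cells edited by the production process.

Testing only the six would assume that MDBK cells reveal the sites most vulnerable in satellite cells. Prolonged plasmid expression does tend to raise off-target editing overall, but infrequent breaks can escape tagging, and the order of sites can change, perhaps through chromatin, repair or delivery. Six negative results could therefore coexist with real editing elsewhere.

1. Nominate sites. Run a homology search across the cattle genome, starting with up to three mismatches in the 19 bases nearest the PAM.
2. Fix the panel. Take the union of the predictions and the six loci, and budget for dozens of amplicons. Never remove a site because it was negative in MDBK cells.
3. Prepare samples. Edit satellite cells with the production nuclease, dose and electroporation settings, and keep a mock-treated control from each animal.
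4. Measure the full panel and MSTN. Use enough input DNA and reads to detect indels near 0.1%, since overlooked sites may be edited well below 1%. Judge each locus against its own matched control.
5. Confirm weak signals in cells from independent animals.
6. Address confirmed sites. Repeat the edit with high-fidelity Cas9 and resequence them, verifying that MSTN indels and viability hold up. Do not count on a shortened guide, which may help at some sites and not others.

The dossier will state how loci were nominated, how many were tested with each nuclease, and the detection limit. Any interim result covering only the six will say that other loci could be detectably edited.

Support for this design is limited and comes from human cells, so the frequency of misses in cattle is unknown. Labeling each confirmed site by its source will show whether any occurred here. The panel is not exhaustive, and large deletions and rearrangements require separate assays.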